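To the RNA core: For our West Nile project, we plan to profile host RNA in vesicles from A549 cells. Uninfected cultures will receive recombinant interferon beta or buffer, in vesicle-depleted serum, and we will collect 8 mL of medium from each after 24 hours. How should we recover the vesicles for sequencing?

You will be assigning RNA to vesicles because it was collected with them. Bulk collection can credit a structure with bystanders, much as bacteria that have merely settled in a flow chamber get counted as attached biofilm. In West Nile work the troublesome bystanders are virions, which join the pellet in infected samples alone. But that requires virus in the medium, and interferon-treated, uninfected cells make none.

Infected medium would call for an hour at 56°C with RNase A, to open the heat-sensitive virions and digest their RNA while vesicles survive. Yours can skip that. Clarify it at 5,000 × g for an hour at 4°C, precipitate with ExoQuick-TC as directed, remove the supernatant and lyse the pellet, handling both groups alike.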